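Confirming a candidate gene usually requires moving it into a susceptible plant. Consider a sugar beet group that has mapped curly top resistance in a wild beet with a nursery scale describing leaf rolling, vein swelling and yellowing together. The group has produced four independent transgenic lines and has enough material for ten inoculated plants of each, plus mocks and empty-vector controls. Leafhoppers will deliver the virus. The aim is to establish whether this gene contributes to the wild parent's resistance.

Each symptom should receive its own score. An isolated gene may provide only part of the donor's protection, so a beet with a tenth of the usual virus could remain green yet roll its leaves. The nursery scale would class it as diseased, and a demand for donor-like health would eliminate a working gene.

Rate rolling, vein swelling and yellowing as 1 (absent), 2 (faint), 3 (clear on at least two leaves), 4 (widespread) or 5 (severe throughout). Work blind, refer to mocks of the same line, and rescore as disease advances in the controls. Taking a sum or maximum restores the original problem. Compare each symptom with empty-vector controls using Mann–Whitney tests corrected for multiple comparisons. Quantify viral DNA in young tissue by qPCR, expressing the reduction as control load divided by line load.

Resistance is established when independent lines reproducibly show lower load and relief of at least one symptom. Remaining symptoms indicate incomplete protection, whereas relief without lower load suggests tolerance. Evidence for such uneven responses is limited, so the group must determine which symptoms track load in beet.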